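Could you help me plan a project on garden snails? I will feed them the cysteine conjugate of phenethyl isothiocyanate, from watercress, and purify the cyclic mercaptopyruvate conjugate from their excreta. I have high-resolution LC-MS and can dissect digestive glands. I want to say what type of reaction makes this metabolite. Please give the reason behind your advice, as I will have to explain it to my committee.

Begin with LC-MS of crude excreta and a precursor-free diet control, looking 0.984 Da below your metabolite for its 4-amino analogue. A blank result leaves earlier conversion possible. If the peak appears, feed [¹³C₃,¹⁵N]cysteine conjugate. Expect gains of four daltons for the analogue and three for your metabolite, and tell them apart by retention time. Reinject any isolated analogue over time to see whether your metabolite grows at its expense.

The reason is that nitrogen can be lost without transamination. For sulforaphane products in cabbage stem flea beetle feces, the amino analogue partly becomes the mercaptopyruvate conjugate during purification. That has been observed but not quantified. Nonenzymatic replacement of the amino group by hydroxyl is only a possible mechanism, and the analogue's origin by enzymatic oxidation is also a proposal. None of this is established for snails or your compound, hence the checks.

Then try asking whether gland extracts need a keto acid or oxygen for each product, although some oxidations need no oxygen. Present both transamination and amino-group oxidation to your committee until an assay separates them.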